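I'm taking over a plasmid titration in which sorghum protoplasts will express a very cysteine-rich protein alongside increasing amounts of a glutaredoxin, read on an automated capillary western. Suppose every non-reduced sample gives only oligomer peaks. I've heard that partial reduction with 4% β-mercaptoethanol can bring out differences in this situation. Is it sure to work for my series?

No. It has exposed a hidden difference for one overexpressed rice construct in one genotype pair, which makes it my first thing to try. All-oligomer traces can't settle the question anyway. I'll pilot 4% final on both ends of the titration, decreasing it if I see just monomer and increasing it if I see just oligomer. When both appear, I'll fix that dose, time and temperature for every sample, with target expression and loading matched. Then I'll compare the share of peak area still in oligomers across independent transfections.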